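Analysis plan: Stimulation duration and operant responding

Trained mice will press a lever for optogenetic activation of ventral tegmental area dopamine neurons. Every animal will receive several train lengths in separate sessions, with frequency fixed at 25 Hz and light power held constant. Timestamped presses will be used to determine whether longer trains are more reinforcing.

The conventional comparison uses an immediately re-armed lever, on which mice respond similarly for 4, 8 and 16 pulses. We will instead impose a 1 s lockout from train offset, under which longer trains sustain more pressing than shorter ones.

Since laboratories' findings are mixed, each mouse will first receive both extreme lengths at 0 and 1 s, counterbalanced. Greater separation in press rates outside stimulation at 1 s will indicate masking. We will also pilot ratios averaging 5–10 presses, established for frequency in rats but not for duration. The primary analysis will compare presses under the pilot-adjusted lockout.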